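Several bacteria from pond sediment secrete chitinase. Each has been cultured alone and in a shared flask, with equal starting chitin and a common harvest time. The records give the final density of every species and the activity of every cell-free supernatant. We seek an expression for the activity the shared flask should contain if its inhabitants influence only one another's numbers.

Measure each species' activity alone over a range of final densities that includes its monoculture and coculture values. One monoculture supplies a single point, which cannot reveal the shape of the relationship.

To see why shape matters, consider how the enzyme accumulates. In a sparse culture, twice the cells release about twice the enzyme. In a dense one, breakdown products may repress synthesis, so further cells add little. A simple empirical form with both limits is

Vᵢ(n) = uᵢn/(Kᵢ + n),

with plateau uᵢ and half-saturation density Kᵢ.

Let species i reach density aᵢ alone and mᵢ in the mixture. Per-cell scaling predicts mᵢVᵢ(aᵢ)/aᵢ = uᵢmᵢ/(Kᵢ + aᵢ). Dividing by the correct contribution, Vᵢ(mᵢ), gives

(Kᵢ + mᵢ)/(Kᵢ + aᵢ).

Well below Kᵢ, this factor is near one. Well above it, the factor approaches mᵢ/aᵢ, so a fivefold decline causes a nearly fivefold underestimate, and an increase causes an overestimate. Either resembles an interaction.

Calibration must therefore include every species, at fixed chitin and harvest time. Boost dependent strains with graded partner spent medium, initially about 1:40 to 1:10, ultrafiltered with a cutoff well below the enzymes' size and confirmed inactive. Different donors must yield a common curve for V to be a function of density alone. Support for saturation rests on a few starch degraders, so test it against a proportional fit.

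Next, the contributions must add. Use rates, since fractions degraded are not additive, and test pooled supernatants with a dilution correction. Synergy, which chitinases can show, or mutual enzyme destruction invalidates what follows. Given additivity,

P = ΣVᵢ(mᵢ) and S = ΣVᵢ(aᵢ).

Check S against the directly summed monoculture rates, and retain that sum as a benchmark. When all species remain saturated, P ≈ S and it suffices.

For observed activity O, it follows that

O − S = (P − S) + (O − P).

The first term is due to population change. The second is the apparent change in secretion, and it also absorbs calibration error. Report both with propagated fitting and counting uncertainty, because their signs can differ.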